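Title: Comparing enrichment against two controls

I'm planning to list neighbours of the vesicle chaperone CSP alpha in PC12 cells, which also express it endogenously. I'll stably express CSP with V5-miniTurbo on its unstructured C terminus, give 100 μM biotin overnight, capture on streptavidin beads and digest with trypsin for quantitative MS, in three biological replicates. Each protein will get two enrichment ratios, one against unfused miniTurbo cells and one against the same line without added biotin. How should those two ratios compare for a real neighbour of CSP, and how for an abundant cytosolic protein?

I first wonder whether the tag or overexpression could misplace CSP. Its membrane targeting depends on the palmitoylated cysteine string and adjacent sequence, which a fusion on the flexible C terminus leaves intact. Much of the protein would have to be stranded elsewhere to dominate the labelling, and that seems unlikely at moderate expression. V5 staining should confirm the usual vesicular and peripheral pattern.

Then I consider the medium, because serum and some base media supply biotin. My stable line will label a little even without supplementation, which lowers the ratio against that control. To erase enrichment, though, basal labelling would have to approach that from 100 µM biotin overnight. Medium supplies roughly a hundredfold less or lower, and miniTurbo is comparatively quiet under those conditions, so I expect some compression at most.

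The added biotin also competes for streptavidin if carried into the lysate, but thorough cell washing and ample beads handle that. The beads collect sticky proteins and naturally biotinylated carboxylases, which should be similar across samples. Biotinylation blocks trypsin at modified lysines, but the remaining peptides still report the protein. What matters more is that overnight labelling gives abundant bystanders plenty of chance encounters with the ligase. They become truly biotinylated, and only the unfused enzyme reproduces that background.

I therefore expect a real neighbour to be enriched against both controls, often more strongly against no added biotin, since free miniTurbo also labels it somewhat. An abundant cytosolic protein should be enriched against no added biotin too, but sit near or below one against unfused miniTurbo, depending on relative ligase expression. I'll require both enrichments and rank by the unfused comparison, because that ratio reports proximity to CSP, while the other mainly reports that labelling occurred.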